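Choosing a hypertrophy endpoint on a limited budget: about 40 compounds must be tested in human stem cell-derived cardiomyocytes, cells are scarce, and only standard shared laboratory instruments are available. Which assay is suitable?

I'd measure NPPA and NPPB by qPCR for every compound. In these cells, proBNP staining and low-magnification morphology can miss moderate responses, and even endothelin-1 may leave area unchanged.

Seed about 15,000 to 20,000 cells per well in 96-well plates, or half that in half-area plates, checking RNA yield in a few wells first. After recovery, treat for 24 hours in serum-free medium. Forty compounds at 1 and 10 µM in duplicate take 160 wells, or three plates with controls, and roughly three to four million cells at the full well size. Put matched vehicle (0.1% DMSO), 10 nM endothelin-1 and a moderate control, such as 10 nM bryostatin-1, on every plate. If you're seeking inhibitors, add the compounds before a submaximal endothelin dose.

Freeze the supernatant and count cells before lysis so that toxicity doesn't mislead you. Normalize to two reference genes, and trust negatives only when both positive controls respond.

Repeat hits and borderline compounds with a dose response on independent batches. These genes report stress as well as hypertrophy, so add α-actinin-stained cell area as supporting evidence, without rejecting hits for unchanged size.

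Secreted NT-proBNP by sandwich ELISA takes less work, needs only an absorbance reader and spares the cells. Check medium compatibility and dilution first. Matched antibody pairs are usually cheaper than precoated kits. With an automated microscope, proBNP staining plus area may be cheaper still. Let either replace qPCR only if it reliably detects the moderate control in your cells.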